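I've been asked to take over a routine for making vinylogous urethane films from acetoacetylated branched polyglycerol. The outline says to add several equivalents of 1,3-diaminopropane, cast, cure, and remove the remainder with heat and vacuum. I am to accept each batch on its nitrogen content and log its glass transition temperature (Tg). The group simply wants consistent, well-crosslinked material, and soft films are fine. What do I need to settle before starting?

Several equivalents of diaminopropane is what catches my eye. In these networks, that much lowers Tg, and the loss remains after the surplus is gone. My acceptance test would pass the affected batches, because they still hold about one nitrogen per acetoacetate. If we needed a high Tg, I'd keep this diamine near 1.2 amine groups per acetoacetate. We don't, so I prefer a longer one whose Tg plateaus with feed. I'll stop treating nitrogen as proof of crosslinking and rewrite the routine around 2,2′-(ethylenedioxy)bis(ethylamine) at 1.2 amine groups per acetoacetate.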